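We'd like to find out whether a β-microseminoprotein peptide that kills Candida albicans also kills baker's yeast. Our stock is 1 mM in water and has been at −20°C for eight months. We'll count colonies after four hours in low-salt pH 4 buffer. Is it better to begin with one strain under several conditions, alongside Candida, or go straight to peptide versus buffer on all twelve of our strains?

Either way, you are asking an aged reagent about a new target, so a negative result could belong to either of them. Reagents can lose their effect simply by binding a contaminant, and since it travels with the stock, every target then looks equally insensitive. The agreement can be very persuasive.

Against C. albicans, these peptides can lose activity in the freezer, even when assayed in acid with no added calcium. Trace calcium bound to the peptide is probably responsible. I can only suspect that the same would hold with baker's yeast, but if so, your survey would report twelve resistant strains without having exposed any to working peptide.

Begin with the small experiment, and make EDTA one of the conditions, because it can restore a stored peptide's killing of Candida. Give each species four treatments in replicate: buffer, 25 µM EDTA, 25 µM peptide, and the two premixed at 25 µM each. Use about 10,000 cells per tube. Calculate killing by the mixture relative to EDTA alone, since your yeast may tolerate the chelator differently.

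If the mixture kills Candida and spares baker's yeast, you have evidence of a species difference at that dose. If baker's yeast dies only with the mixture, survey all twelve with equimolar EDTA, giving each strain its own EDTA-only control.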